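Rules for assigning identity tend to gather extra members when applied beyond the cases that established them.

In chromatin analysis, a protein is called enhancer-bound if it is recovered better with the histone mark H3K4me1 than with H3K4me3. Regions around repressed promoters carry a little of both, however, and some Polycomb proteins there tip into the enhancer class.

In retinal organoids lacking the tumour suppressor RB1, dividing cone precursors display markers of ganglion and horizontal neurons, and their proliferation is attributed to those neurons. As with the enhancers, a category acquires properties that belong to something else.

**Worked case**

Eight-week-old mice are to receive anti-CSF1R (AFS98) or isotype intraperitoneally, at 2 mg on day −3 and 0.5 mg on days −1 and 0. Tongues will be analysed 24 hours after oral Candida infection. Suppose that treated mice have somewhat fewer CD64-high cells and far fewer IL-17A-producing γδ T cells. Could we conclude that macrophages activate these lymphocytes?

The inference imports two rules from other organs. Sensitivity to blockade assigns a class, as the histone mark does, and CD64 appears to confirm it, as a neuronal stain would. A second lineage meeting both criteria would hand its function to macrophages.

The tongue contains such a lineage. Its Langerin⁺ dendritic cells are CD64-high and largely disappear under this regimen, whereas Langerin⁻ CD11c⁺MHCII⁺ macrophage-like cells hold roughly steady. That selectivity is unexplained, and partial macrophage loss is not excluded.

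The conclusion therefore does not follow. Divide CD11c⁺MHCII⁺ cells by Langerin and CD11b, and compare absolute numbers with infected isotype controls. If only Langerin⁺ cells decline, report their loss as the leading explanation, noting that blockade might also alter the surviving cells.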